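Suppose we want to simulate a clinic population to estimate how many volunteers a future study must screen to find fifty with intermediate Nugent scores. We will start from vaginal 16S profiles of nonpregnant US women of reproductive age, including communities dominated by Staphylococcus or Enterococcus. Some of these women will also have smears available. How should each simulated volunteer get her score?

The usual approach translates taxa into morphotypes and adds the points, which overcounts intermediate scores. Missing lactobacilli contribute four points and Gram-positive cocci contribute zero, so every Staphylococcus or Enterococcus community comes out intermediate. Yet real smears from these communities often score 0–3.

A score comes from a slide, so what we need is the probability of each slide category given a profile. Profiles poor in Lactobacillus, Gardnerella and BVAB1, called community state type IV-C, have mixed scores, and pooling them can hide differences. We therefore split them with VALENCIA, keeping Enterococcus (C2) and Staphylococcus (C4) separate.

Take one paired sample per woman and score its slide without seeing the profile. A natural estimate is then:

P(category given subtype) = women of that subtype in that category / all paired women of that subtype.

How well these fractions carry over to new volunteers has to be tested on fresh, blindly read slides. Where pairs are scarce, read more smears or leave the category unknown. For the remaining subtypes, draw simulated categories from these fractions, including 0–3, and run that test before fixing the screening budget.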